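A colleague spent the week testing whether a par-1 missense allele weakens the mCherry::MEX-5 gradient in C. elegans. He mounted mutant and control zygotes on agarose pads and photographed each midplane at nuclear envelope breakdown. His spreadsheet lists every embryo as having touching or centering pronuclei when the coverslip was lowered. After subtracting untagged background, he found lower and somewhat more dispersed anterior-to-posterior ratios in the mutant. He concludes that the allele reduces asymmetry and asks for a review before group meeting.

The natural first move is to compare the background-corrected ratios between strains, as he did, and here it is the right one.

A pad mount can mislead when it squeezes a weakly polarizing zygote before the maternal pronucleus starts to migrate. Polarity is still being set up then, and the mutant may become variable while controls look fine. His spreadsheet settles that question. The pronuclei had already met in every embryo when pressure began, so all had established polarity beforehand. There is no reason to remove embryos or repeat the work with another mount.

He also measured at a single landmark, which keeps any fading during mitosis from blurring the comparison. He should keep his calculation of (anterior − background)/(posterior − background), with windows at the same fractions of embryo length throughout.

For the meeting, he should plot one point per embryo and give the difference in means with a Welch confidence interval, which allows unequal spread. The extra mutant scatter should be reported as observed. His reading of the lower ratios as reduced asymmetry is appropriate.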